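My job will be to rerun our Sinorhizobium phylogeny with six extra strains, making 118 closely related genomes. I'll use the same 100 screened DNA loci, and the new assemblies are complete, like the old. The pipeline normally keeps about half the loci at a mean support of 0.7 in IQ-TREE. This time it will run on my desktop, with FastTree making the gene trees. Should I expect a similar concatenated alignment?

One would ordinarily worry about fragmentary newcomers dragging the scores down, but these assemblies are complete. The bigger change is that I'm replacing the source of the scores and leaving the bar where it was. Any systematic offset between sources will then show up as an apparent change in quality.

The offset here is known to be large and upward: FastTree's SH-like supports exceed IQ-TREE's SH-aLRT values, probably because it can't select a better-fitting model. I'd expect ninety-odd loci, nearly doubling the alignment. It would be easy to thank the six new strains for that, when really my filter had almost stopped working.

I'll leave the gene trees with IQ-TREE and accept a run about five times longer. Each core gets one locus, using `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, with `-mset` to limit the models if the desktop struggles. The 0.7 can then stay, applied to mean internal support, zeros counted, over 100.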